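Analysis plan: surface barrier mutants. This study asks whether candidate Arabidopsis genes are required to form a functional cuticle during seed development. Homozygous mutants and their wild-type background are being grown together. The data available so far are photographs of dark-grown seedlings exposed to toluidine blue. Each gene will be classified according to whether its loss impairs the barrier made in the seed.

Classification will rest on dissected embryos, because seedlings can become leaky despite normal embryonic barriers. We will use fully expanded, undried embryos, choosing the age from a wild-type staining series and confirming each mutant's stage. Younger material misleads, since wild type only starts excluding dye around mid torpedo. Many uninjured embryos will receive one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20 and five tap-water rinses. More frequent or extensive staining than in wild type will support an embryonic defect. Leakage confined to seedlings will suggest later failure.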